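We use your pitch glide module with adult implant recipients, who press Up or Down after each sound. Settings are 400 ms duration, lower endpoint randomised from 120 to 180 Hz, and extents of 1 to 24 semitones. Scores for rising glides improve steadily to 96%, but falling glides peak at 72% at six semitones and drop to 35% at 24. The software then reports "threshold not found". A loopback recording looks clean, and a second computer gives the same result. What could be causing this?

Most likely, your listeners are reporting how high the sound is overall instead of which way it moves. Because the lower endpoint is anchored, larger glides have a higher average pitch. A 24 semitone fall starts at 480 to 720 Hz, sounds high, and attracts an Up response. That inflates rising scores and pushes falling scores below chance, so the software cannot find a threshold. Randomising frequency does not stop listeners using height.

The quickest check is to plot your existing scores for small glides against the lower endpoint. If rises improve and falls worsen as it increases, listeners are using pitch height. You can also mix in steady sounds at 150, 300 and 600 Hz, without feedback, and see whether Up responses increase with frequency.

To fix this, play a reference glide, then a copy and its reversal in random order, and ask which differed from the first. All three cover the same range, which largely removes the bias, although success does not prove that listeners can name the direction.

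If you need Up/Down labels, try centring glides on a frequency randomised independently of direction and extent, say 140 to 200 Hz, and cap extents at 12 semitones. Bias may remain, so repeat the check. Generate the files externally if the settings do not allow this. Give practice with feedback, including high falls and low rises, and put contour pictures on the buttons.

The implant may also contribute. Temporal pitch cues fade above roughly 300 Hz, while harmonics crossing between electrodes can give ambiguous place cues. Compare six semitone glides centred on 150 and 500 Hz in separate blocks. If only the higher set fails, stay below 300 Hz, as the settings above do. A clean loopback cannot reveal this, because it arises in the processor and listener.

Less likely, listeners are following loudness changes introduced by the processor. Ask whether the steady sounds are equally loud. If not, balance them, apply that correction along the glide, and rove overall level by about 3 dB either way.

For the rerun, use about 20 trials per direction at each extent and fit the directions separately, since pooling hides the bias. Combine the fits as d-prime = z(rising proportion correct) + z(falling proportion correct), where z is the inverse normal function. Read the threshold at a low criterion such as 0.77, which depends less on the largest glides. Your 24 semitone scores average only about 66%, so the 96% is misleading by itself. If the Up/Down bias persists, present a rise and a fall over the same range in random order and ask which one rose.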